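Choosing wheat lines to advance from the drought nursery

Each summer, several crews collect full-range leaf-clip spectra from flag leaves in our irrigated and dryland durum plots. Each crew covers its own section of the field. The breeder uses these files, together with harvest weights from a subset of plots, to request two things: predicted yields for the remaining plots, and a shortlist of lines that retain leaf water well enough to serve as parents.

The natural first move is to pool all spectra, calculate water indices and rank the lines. This can select for a crew's clipping habit. A flag leaf's underside generally has higher near-infrared and lower 1600 nm reflectance, which inflates its apparent water content. The deep absorptions at 1400 and 1900 nm point the opposite way, so the inflation probably comes from tissue structure or composition.

1. **Collect and tag both faces of every sampled leaf in both nurseries.** This is the most important step, because untagged orientation can pass for a genetic difference.
2. **Chart the mean underside-minus-top spectrum.** It reveals which predictors are exposed. For example, a rise at 860 nm and a fall at 1600 nm both increase the reflectance index (R860 − R1600)/(R860 + R1600), despite its normalization.
3. **Screen each predictor for face, regime and face-by-regime effects, pairing scans by leaf.** An offset estimated under irrigation may be wrong for dryland plots, where the near-infrared gap can shrink.
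4. **Base the shortlist on equivalent water thickness from a PROSPECT model fit, provided it passes that screen.** It tends to follow water supply without detectable face bias. Indices using 1600 nm are acceptable within one face, whereas 970 nm indices may miss drought in single leaves.
5. **Build separate yield models for each face and validate them on withheld lines.** Undersides are the more promising for yield, while tops agree better with canopy indices. Try canopy spectra if available, since they may outpredict both. Apply each leaf model only to the face it was trained on.
6. **Verify a subset with a balance before releasing the shortlist.** Water per area is (fresh mass − dry mass)/area. Each leaf has just one such value, so any steady disagreement between its faces is measurement bias.

Support for these tendencies is limited to durum during grain filling. Repeat steps 1–3 whenever the crop, leaf position or stage changes.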